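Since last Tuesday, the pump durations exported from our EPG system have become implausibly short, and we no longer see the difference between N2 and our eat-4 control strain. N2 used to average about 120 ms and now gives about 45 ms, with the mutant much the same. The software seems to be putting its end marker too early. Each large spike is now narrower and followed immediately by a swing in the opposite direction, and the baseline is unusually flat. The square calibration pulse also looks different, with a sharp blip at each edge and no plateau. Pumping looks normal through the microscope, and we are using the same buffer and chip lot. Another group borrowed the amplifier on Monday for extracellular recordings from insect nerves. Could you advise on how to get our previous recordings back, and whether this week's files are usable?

The amplifier's high-pass filter has almost certainly been left at a nerve-recording setting, typically 100 to 300 Hz. That removes the calibration plateau and gives each spike an opposite swing, which the software mistakes for the pump's end.

Restore the settings from an old file's metadata or your notes. Otherwise, use DC coupling or the lowest cutoff available, around 1 Hz or below. Check the gain, low-pass and notch settings too. Confirm that the calibration pulse matches an old one, then that N2 gives about 120 ms and eat-4 is longer.

This week's exported durations, amplitudes and waveforms are unusable. Pump rates are probably recoverable, as is approximate duration wherever you can hand-mark the true E and R spikes, but repeat anything for publication. Tape a photograph of the correct settings to the amplifier.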